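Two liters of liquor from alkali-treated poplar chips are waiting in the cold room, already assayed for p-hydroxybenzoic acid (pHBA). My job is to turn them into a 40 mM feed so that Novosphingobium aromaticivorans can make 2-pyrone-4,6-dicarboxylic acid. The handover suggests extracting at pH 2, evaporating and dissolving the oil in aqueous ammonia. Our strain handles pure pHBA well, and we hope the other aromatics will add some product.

Whatever other acids I collect will also need ammonia. That oil could demand roughly four equivalents per pHBA, and the resulting inhibition would outweigh any bonus aromatics.

Instead, I will extract twice with equal volumes of ethyl acetate at pH 5.5, checking recovery. I will wash the pHBA back into portions of plain water until little more emerges, concentrate those and neutralize with ammonium hydroxide. Then I will divide moles of ammonium by moles of pHBA. A value near 1 is what I want. Well above that, I must repurify or dilute.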